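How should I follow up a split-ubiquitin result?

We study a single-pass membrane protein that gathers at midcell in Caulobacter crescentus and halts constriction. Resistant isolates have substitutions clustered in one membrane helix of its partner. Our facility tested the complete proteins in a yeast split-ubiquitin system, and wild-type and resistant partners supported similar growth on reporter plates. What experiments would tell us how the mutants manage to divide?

Best answer: First find out whether the inhibitor still reaches midcell in those mutants. Yeast growth shows that two proteins can meet under reporter conditions. It can stay similar despite a binding defect large enough to prevent recruitment in Caulobacter. Expression levels or extra contacts might hide such a defect. The evidence for this problem is narrow and comes from bacterial two-hybrid work, so check it directly in your system. The first three steps matter most.

1. Install each substitution at the native locus, so no wild-type partner remains. Image fluorescent inhibitor with an independent division marker, and divide the number of rings containing inhibitor by all marked rings. Diffuse inhibitor with intact rings indicates failed recruitment if the fusion is intact and similarly abundant. If it degrades rapidly, delete the responsible protease in every strain compared.

2. Map the targeting segment by truncation and by swapping domains with a protein of similar topology. Score localization and division arrest separately, and choose by localization. A faintly localizing helix that inhibits nothing is a useful probe. The segment tests require a stable piece that localizes alone.

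3. Rerun the interaction assay with that segment against wild-type and resistant partners, with the complete inhibitor alongside.

4. Co-immunoprecipitate segment and partner from Caulobacter, expressing recovery relative to wild type across biological replicates. A split fluorescent protein can also show where they meet.

5. Verify that depleting the partner delocalizes the inhibitor while depleting another complex member does not. Inhibitor substitutions at the proposed interface should remove both localization and arrest. Structure predictions are only supporting evidence.

6. Measure length without inhibitor, because hyperactive division mutants tend to be short.

Lost localization, reduced segment binding and normal length together point to impaired recruitment. If the inhibitor still arrives or the cells are short, investigate tolerance or activation.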